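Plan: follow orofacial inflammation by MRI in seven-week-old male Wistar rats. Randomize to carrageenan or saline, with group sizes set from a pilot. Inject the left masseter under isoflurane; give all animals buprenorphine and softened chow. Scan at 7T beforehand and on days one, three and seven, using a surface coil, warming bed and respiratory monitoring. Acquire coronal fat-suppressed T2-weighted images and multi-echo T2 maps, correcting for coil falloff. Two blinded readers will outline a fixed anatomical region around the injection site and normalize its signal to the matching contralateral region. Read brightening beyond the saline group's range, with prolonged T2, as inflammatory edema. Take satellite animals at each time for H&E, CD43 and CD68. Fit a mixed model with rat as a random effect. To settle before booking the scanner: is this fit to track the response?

The step I would examine hardest is the normalization to the opposite masseter. A rat with a sore jaw may chew differently, and one-sided inflammation can produce some response on the other side. If the reference muscle brightened, the ratio would understate the injury. However, you also have baseline scans, saline animals and T2 maps, which give values for each side without relying on that ratio. A meaningful contralateral change would therefore be visible, and it is likely to be small beside the edema at a carrageenan injection site.

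A surface coil can create false asymmetry when the head sits differently between sessions. You correct for falloff, and you also require prolonged T2, which is largely independent of receive sensitivity. Uneven fat suppression near the air spaces of the head could brighten a region too, but it should not consistently favor the carrageenan group. Needle injury and injected fluid will raise T2 early on, which is exactly what the saline range accounts for.

Buprenorphine, repeated isoflurane and softened chow could each modify the response, and rats of this age will grow during the week. All of these apply to both groups, and none is likely to abolish carrageenan edema. A fixed region may dilute a small lesion or miss some spread, but it avoids the bias of drawing around whatever looks bright. Water signal alone cannot establish inflammation, though the satellite histology tests that link at each time, including whether macrophages remain after edema subsides. Finally, swelling may peak before the first day's scan, which would matter for timing the peak but does not prevent you from following its course over the week.

I would book the scanner and go ahead as planned. I am fairly confident that the risk of mistaking an artifact for inflammatory edema is low, because the plausible sources of error are either shared with the saline group or exposed by measurements you are already collecting.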